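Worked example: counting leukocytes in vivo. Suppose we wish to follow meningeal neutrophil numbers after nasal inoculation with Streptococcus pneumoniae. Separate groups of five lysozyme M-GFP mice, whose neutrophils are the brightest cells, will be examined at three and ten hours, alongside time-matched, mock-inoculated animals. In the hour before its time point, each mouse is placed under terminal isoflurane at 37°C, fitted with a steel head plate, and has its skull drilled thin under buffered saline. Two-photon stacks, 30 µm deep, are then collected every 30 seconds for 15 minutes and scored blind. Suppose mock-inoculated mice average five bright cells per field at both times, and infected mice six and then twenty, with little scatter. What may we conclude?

The preparation deserves attention first, because it can itself recruit neutrophils. Drilling heats and vibrates the bone directly above the dura, and fixing the head plate adds tissue injury. Saline cools the site but does not remove the mechanical insult. However, every mouse has a single operation in the hour before imaging, so the ten-hour animals have had no longer to react to it than the three-hour animals. Surgery may contribute to the baseline of five cells, but explaining twenty would require infection to amplify that brief response severalfold, and only at ten hours. Some priming is possible, but the low, steady mock counts suggest little surgical recruitment to amplify.

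Isoflurane dilates vessels and can dampen leukocyte adhesion. Exposure is matched and confined to the end of the experiment, while holding the animals at 37°C prevents cooling from slowing the cells. These conditions could shift absolute counts modestly, but are unlikely to create a fourfold difference. Any irritation from the inoculation fluid is shared by the mock groups.

The GFP reporter also marks monocytes and macrophages, and skull marrow is rich in bright myeloid cells. A false result would require about fifteen extra cells per field to be misidentified, specifically in one group. Neutrophils are the brightest cells here, shallow stacks beneath the thinned bone limit the contribution from marrow, and fifteen minutes of imaging helps distinguish crawling cells from stationary residents and cells passing in the blood.

The reasonable conclusion is that nasal pneumococcal inoculation increases neutrophil numbers in the imaged meninges to about four times the mock level by ten hours, with little or no increase at three hours. Most of the accumulation therefore occurs between those times. The counts alone do not establish whether bacteria reached the meninges or where the neutrophils came from.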